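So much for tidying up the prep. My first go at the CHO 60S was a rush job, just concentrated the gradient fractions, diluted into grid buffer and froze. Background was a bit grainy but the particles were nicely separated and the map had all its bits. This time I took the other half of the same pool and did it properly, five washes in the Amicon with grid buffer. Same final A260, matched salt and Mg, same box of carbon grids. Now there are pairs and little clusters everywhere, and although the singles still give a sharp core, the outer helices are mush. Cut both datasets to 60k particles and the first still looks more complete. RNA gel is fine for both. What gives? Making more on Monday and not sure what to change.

My best bet is that you washed out protective sucrose, which probably also caused that grainy background. Without it, free 60S can clump and lose outer order with their RNA intact, possibly at the membrane or air-water interface. Repeated concentration itself could also be responsible. Extra storage time is a distant third.

On Monday, split the fresh pool and freeze these side by side.

1. Repeat the rush job with most of it, as your control and fallback. Aim for about 12% sucrose while concentrating to 2 µM, then dilute tenfold just before plunging. Treat 1.2% as a starting point.
2. Concentrate a little once and use a spin desalting column. If this looks good, blame the repeated spins.
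3. Add 1 to 2% sucrose to some desalted sample. Rescue points to sucrose, though earlier damage may not reverse.

Keep spins short and cold, mix between them and avoid overshooting the stock concentration. Clear for five minutes before freezing, then compare clustering and small, equal-sized reconstructions filtered to about 6 Å. A little graininess is fine if the map is complete.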